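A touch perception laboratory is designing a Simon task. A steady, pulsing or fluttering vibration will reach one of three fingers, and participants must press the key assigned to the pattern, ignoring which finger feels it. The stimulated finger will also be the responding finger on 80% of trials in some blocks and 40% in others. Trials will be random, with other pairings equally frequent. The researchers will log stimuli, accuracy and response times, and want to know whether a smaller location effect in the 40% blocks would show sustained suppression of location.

**1. Why would comparing the blocks be insufficient?**

A location sometimes requires the same response as when last stimulated. This happens with probability p on congruent trials and (1 − p)/2 on incongruent ones, where p is the congruent proportion. The gaps here are 0.7 and 0.1, so any speed benefit from matching would imitate suppression.

**2. Does matching explain such effects?**

In first blocks of three-colour keypress Stroop tasks, adjusting for each word's last required response removes the block effect, while previous-trial congruency takes away only about half. That result is not uniform across laboratories, and the share in Simon tasks needs measuring in your own data.

**3. What should the researchers do?**

Before filtering, they should locate each finger's last stimulation within participant and block, however early, and code +0.5 for the same required response or −0.5 otherwise. They should exclude first stimulations and trials with current, preceding or last-stimulation errors. They then fit multilevel congruency-by-block models with and without the code on identical trials, afterwards adding response repetition and separate lags of 1, 2, and 3 or more. They should report both estimates and pursue suppression only if an interaction remains.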